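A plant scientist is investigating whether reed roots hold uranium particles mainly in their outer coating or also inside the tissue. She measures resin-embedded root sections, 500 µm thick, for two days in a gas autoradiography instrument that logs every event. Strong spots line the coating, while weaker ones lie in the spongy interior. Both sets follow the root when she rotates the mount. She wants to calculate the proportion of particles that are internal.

Spongy tissue cut this thick may hold surface air pockets, which can mimic weak particles.

1. Does rotation validate the internal spots? No. Pockets travel with the root, and spectra cannot reliably distinguish them either.

2. What should she check? She should plot every spot's counts in 25 equal time bins, including the earliest hours. Particles stay steady, pockets typically rise for hours and plateau, and dust signals fade.

3. How should she calculate the proportion? She should divide steady internal spots by all steady spots, reporting artifacts and sparse, inconclusive profiles separately. Counting pockets would exaggerate particle entry.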